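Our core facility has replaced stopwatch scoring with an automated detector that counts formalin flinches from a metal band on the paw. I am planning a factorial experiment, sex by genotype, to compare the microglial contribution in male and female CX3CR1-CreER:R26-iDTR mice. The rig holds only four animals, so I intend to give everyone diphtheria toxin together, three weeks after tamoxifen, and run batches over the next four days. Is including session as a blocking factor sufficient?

Blocking will not fix this, because your batches would be missing different cells. The three-week delay spares monocytes and paw skin macrophages, yet dorsal root ganglion (DRG) macrophages are still killed. They can contribute to pain, so your first two sessions could credit their effect to microglia, however the flinches are counted. Their numbers rebound by the third day, when spinal microglia are still largely absent. **Stagger the dosing so that every batch is tested on its own day 3.**

1. Inject tamoxifen intraperitoneally four times at 150 mg/kg, 48 hours apart, and wait at least three weeks.
2. Give each batch, including controls, two toxin doses of 50 µg/kg, 48 hours apart. The second marks day 0. Balance sex and genotype across batches.
3. Run a pilot in both sexes before the main cohort, since the window is not widely replicated. Take about six mice per point before toxin and on days 2, 3 and 4. Count Iba1-positive cells in dorsal horn and lumbar DRG, and F4/80-positive cells in paw skin.
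4. Calculate ratio = density / control density. Use the earliest day with DRG and skin near one and the cord still low, which you should expect to be day 3.
5. On that day, check that rotarod performance and uninflamed mechanical and thermal thresholds match toxin-treated controls. Then inject formalin and record for an hour.
6. Stain all three tissues from the animals that went through the rig. This is your evidence of selectivity. Normal early flinching with reduced late flinching can also follow macrophage depletion.

An intraperitoneal clodronate group is no shortcut, because it can leave DRG macrophages intact. Stain the ganglia if you include one.

When reporting, note that repopulated macrophages may not be functionally normal and that brain microglia are ablated as well. Any follow-up lasting several days will run into microglial recovery and need a complementary method.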